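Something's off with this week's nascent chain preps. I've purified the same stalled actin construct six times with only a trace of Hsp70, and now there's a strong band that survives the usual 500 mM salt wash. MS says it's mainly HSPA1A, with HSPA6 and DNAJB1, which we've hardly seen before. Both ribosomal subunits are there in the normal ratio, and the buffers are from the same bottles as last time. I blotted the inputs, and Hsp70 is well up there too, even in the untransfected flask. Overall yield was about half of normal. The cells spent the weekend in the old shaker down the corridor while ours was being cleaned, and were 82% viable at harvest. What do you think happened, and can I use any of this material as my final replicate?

Your cells were almost certainly heat shocked, probably because the old shaker runs hot. HSPA6 with HSPA1A and DNAJB1 is the classic signature, and the untransfected flask clears your construct and purification.

Don't use this as your final replicate, since stress changes both translation and chaperone loading, and washing off Hsp70 won't undo that. Keep it for method tests and record why you excluded it.

1. Log the temperature in a flask of water in that shaker over a weekend, and check CO2 and shaking speed.
2. Repeat in your own shaker with an unexposed culture or fresh vial, above 95% viability. Replace any maintenance culture that moved too.
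3. Before purifying, blot the input for inducible Hsp70 beside an earlier good lysate.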